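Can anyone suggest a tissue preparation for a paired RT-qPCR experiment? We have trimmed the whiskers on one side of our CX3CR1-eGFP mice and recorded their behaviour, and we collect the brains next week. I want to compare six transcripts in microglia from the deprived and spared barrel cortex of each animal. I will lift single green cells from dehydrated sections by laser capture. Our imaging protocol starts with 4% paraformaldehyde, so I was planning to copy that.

Leave out the paraformaldehyde and protect the brains with sucrose alone. Fixation reduces the amount and quality of RNA, which hurts qPCR on a few hundred cells just as it hurts sequencing. Ordinary fresh freezing usually leaves eGFP dim, but with sucrose beforehand, bright cells remain identifiable even after dehydration.

Run 20 ml of PBS through each mouse, then 20 ml of PBS containing 20% sucrose. Leave the brain in PBS with 30% sucrose overnight in the fridge, freeze in isopentane at −40 °C, and store at −80 °C for at least a day.

Cut at 8 µm and use the frozen slides within two days. Give them one minute each in 70%, 95%, 100% and 100% ethanol, then five minutes in xylene twice. Vacuum-dry for an hour or more and capture within three hours, handling both hemispheres together.

The approach comes from a single lab's sequencing work, so try one brain first. Confirm visibility when dry, aim for an RNA integrity number above 8 in the remaining tissue, and test how many cells your six assays need.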